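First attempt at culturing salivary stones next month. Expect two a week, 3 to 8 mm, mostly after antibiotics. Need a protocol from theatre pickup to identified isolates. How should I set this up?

I'd wash and crush each stone fresh, then culture it aerobically and anaerobically, keeping the final wash to show what was on the surface.

- Collect it in a sterile pot with a few drops of saline, never formalin, and process within two hours. Use anaerobic transport medium for longer delays. Record antibiotics, last dose and whether removal was through the mouth, and request saliva for comparison.
- In a class II cabinet, weigh the stone and vortex it through three to five changes of sterile PBS, which also reduces antibiotic carryover. Plate 100 µL of the last wash.
- Split larger stones and freeze half at minus 80 °C. Bead beat the rest, or a whole small stone, in a reinforced tube with metal beads and 1 mL of prereduced PBS, once for 15 seconds at about 8,000 rpm. Antibiotics may leave few survivors, and any trapped in coarse grit can be missed. Without a beater, grind thoroughly with a sterile mortar and pestle. Work quickly to protect anaerobes.
- Spread 100 µL of neat suspension and tenfold dilutions to 1 in 1,000 on blood and chocolate agar in 5% CO2, and on anaerobic blood agar with haemin and vitamin K. Put the remaining grit in thioglycollate broth, and run a PBS blank through everything.
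- Incubate at 35 to 37 °C. Read CO2 plates daily for five days, and anaerobic plates at 48 hours, then on days 7 and 14 for slow Actinomyces. Subculture broth when turbid or on day 14.
- Count and purify each colony type, even if sparse, identify by MALDI-TOF with 16S sequencing for failures, and freeze in 15 to 20% glycerol.

Expect mixed oral flora, particularly streptococci. Report CFU per gram, with broth-only growth listed separately. Counts well above the final wash support organisms being within the stone. If you specifically want the core, add a brief 70% ethanol dip before washing, though it can penetrate small, porous stones.

After antibiotics, a negative culture doesn't establish sterility, so use the frozen half for 16S sequencing with an extraction blank. Practise on a spare stone first to find the shortest run that gives a slurry, and cover any mortar, as stones can shoot out. The beating settings are for kidney stones and may not suit salivary stones or anaerobes, so compare with grinding on equal portions of a few larger stones.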